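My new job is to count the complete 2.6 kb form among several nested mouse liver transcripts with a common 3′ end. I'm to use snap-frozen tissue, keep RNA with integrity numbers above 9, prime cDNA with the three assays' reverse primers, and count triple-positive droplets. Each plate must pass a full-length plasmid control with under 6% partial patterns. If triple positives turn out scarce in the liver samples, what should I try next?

The obvious suspect would be a weak PCR assay in the multiplex, but a passing plasmid control sets that aside. The plasmid, though, skips a stage that the samples go through, in which one molecule is copied from several starting points. Once such copies are free to disperse, each is counted as an independent object, and the whole that they came from vanishes from the tally.

My three reverse primers can make three cDNAs from one intact transcript, each bound for a different droplet. I would see few triple positives and wrongly decide that liver makes little of the complete form. Loading more cDNA would seem to help, but would add triple positives formed by coincidence.

So priming is what I'd change. I'd use just one gene-specific primer, immediately downstream of the most 3′ amplicon, with SuperScript IV and about 500 ng of DNase-treated RNA in a tube. In liver RNA, that can carry linkage for nearly 3 kb. A dilution series would then bring the droplets positive for any target below 20%.

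Moving to one-step wouldn't guarantee a cure, as either workflow can make unbroken RNA read as pieces. Reports from different labs are mixed and the reason is unknown, so I need my own check. I'll take a full-length synthetic RNA through the revised method, and trust the liver counts only if its Poisson-corrected intact fraction approaches what electrophoresis shows.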